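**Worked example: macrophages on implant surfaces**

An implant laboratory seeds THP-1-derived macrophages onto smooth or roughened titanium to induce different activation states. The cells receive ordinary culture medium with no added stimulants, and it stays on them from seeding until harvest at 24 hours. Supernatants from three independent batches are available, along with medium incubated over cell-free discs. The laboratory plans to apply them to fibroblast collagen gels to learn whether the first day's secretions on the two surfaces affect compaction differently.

Before transferring conditioned medium, ask whether it contains the secretions of interest and whether it carries anything used to provoke them. Difficulty arises when macrophages are polarised with soluble agents such as LPS and IFN-γ. Those agents affect compaction, yet washing them away after a day also discards early cytokines such as TNF-α. In that circumstance, the early secretions may need to be measured and rebuilt from recombinant proteins.

Here the stimulus is the titanium, which stays behind at harvest. The medium was never replaced, so the collection spans the whole period of interest, including any early burst. Direct transfer is appropriate, and the laboratory can proceed as planned.

1. Centrifuge the supernatants to remove cells and debris, and hold single-use aliquots at −80°C. Handle the cell-free disc media identically.
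2. Cast gels with a constant collagen concentration and fibroblast density. Let them polymerise, release them from the well walls and photograph their starting areas.
3. Assign replicate gels to each macrophage supernatant, each cell-free disc medium and plain medium. The disc controls reveal any change that the material alone makes to the medium.
4. Use the same proportion of conditioned medium and the same final serum concentration throughout. A low serum level, such as 2.5%, helps because abundant serum promotes compaction and can obscure treatment effects.
5. Photograph the gels after 24, 48 and 72 hours. Express compaction as a percentage using 100 × (1 − area/initial area).
6. Average the replicate gels within each macrophage batch. Compare the surfaces with batch as the independent unit, taking their cell-free controls into account, and report the difference with a confidence interval.

A difference beyond that seen in the disc controls supports a surface-dependent paracrine effect. Check macrophage numbers on the discs before attributing it to altered secretion per cell. The conclusion applies to first-day secretions in this culture model.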